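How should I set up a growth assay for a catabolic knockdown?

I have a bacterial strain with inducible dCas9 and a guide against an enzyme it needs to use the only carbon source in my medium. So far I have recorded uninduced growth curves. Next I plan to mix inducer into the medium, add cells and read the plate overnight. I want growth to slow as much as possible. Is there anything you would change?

Hold back the inducer until ln(OD) starts climbing linearly on that substrate. Existing enzyme must dilute or decay, so leave at least three doublings: log2(plateau OD / induction OD), blank-corrected, should exceed three.

This can nearly halve the minimum growth rate compared with inducing at inoculation, which may let weakly repressed cells take over. The explanation is unproven and the evidence is narrow, so run both timings. Compare their lowest sliding-window slopes of ln(blank-corrected OD), using an induced non-targeting control at similar density to rule out substrate exhaustion.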